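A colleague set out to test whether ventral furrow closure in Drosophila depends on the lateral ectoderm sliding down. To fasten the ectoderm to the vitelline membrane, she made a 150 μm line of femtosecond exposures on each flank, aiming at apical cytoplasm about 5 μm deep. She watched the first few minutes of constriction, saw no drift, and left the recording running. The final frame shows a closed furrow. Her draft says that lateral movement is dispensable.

The claim requires the flanks to have stayed fastened, and her aiming point makes that doubtful. Exposures 2–5 μm under the tissue surface restrain cells only temporarily. When the bond gives way, movement returns toward normal and the furrow can close late. The quiet opening minutes offer no reassurance, since lateral ectoderm is nearly motionless then anyway.

She should reslice the full recording into kymographs crossing each line, and mark any frame where treated cells start moving ventrally. Left and right need separate checks, because losing one side can be enough for invagination. Nothing after a release counts as behaviour under bilateral restraint. Holding times are too poorly characterized to guess that moment.

She should then repeat the experiment with the focus on the apical surface, as close to the vitelline membrane as possible, adjusting it to follow the egg's curvature. This is the change that makes attachment last. With both lines intact, she should expect apical constriction without internalization. Even well-placed spots can tear loose, so each new embryo still needs checking.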